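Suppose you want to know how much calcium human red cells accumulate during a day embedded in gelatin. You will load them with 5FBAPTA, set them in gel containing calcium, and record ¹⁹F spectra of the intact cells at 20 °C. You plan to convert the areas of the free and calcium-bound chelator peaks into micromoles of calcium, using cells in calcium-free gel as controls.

**What would these spectra miss?**

Calcium entry produces a broad third peak near 7.3 ppm, seen at 37 °C but not at 20 °C. In warm lysates it holds about a third of the calcium-dependent signal. My own view is that it comes from calcium complex attached to hemoglobin.

**How should you prepare and record the samples?**

Remove the gelatin and wash in calcium-free saline to reduce interference from external complex near 5.5 ppm. Freeze and thaw the cells, roughly doubling signal-to-noise. Collect fully relaxed spectra at 37 °C, checking that baseline correction spares the broad peak.

**How do you get an amount of calcium?**

Integrate at 0 ppm (F), 5.9 ppm (B) and 7.3 ppm (P). Multiply (B + P)/(F + B + P) by total chelator, found by spiking with a known amount of its potassium salt. This includes the extra signal, though it may be no nearer the true content than a two-peak estimate. The warm share might not apply to cool cells in gel, so measure P directly in lysates of both groups.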